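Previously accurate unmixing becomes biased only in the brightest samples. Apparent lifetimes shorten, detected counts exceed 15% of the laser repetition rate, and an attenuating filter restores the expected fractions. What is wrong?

This is almost certainly photon pile-up. Conventional time-correlated counting records at most one photon per laser pulse, so when two arrive, the later one is lost. Decays look too fast, and the unmixing typically overestimates the short-lived component. At a detected rate of 15%, about 8% of the recorded cycles contained more than one photon. Recovery with a filter also argues against reabsorption or concentration quenching, which attenuation wouldn't cure.

Attenuate until the count rate is about 1 to 2% of the repetition rate (200,000 to 400,000 counts per second at 20 MHz), and acquire for longer. Starting from 15%, an OD 1 neutral density filter is about right. Put it in the excitation path so that it doesn't alter the emission spectrum. If you're imaging, apply the limit to the brightest pixels.

To find your own ceiling, measure one bright sample at 0.5, 1, 2, 5 and 10%, and stay where the lifetimes and fractions are flat.

If that is too slow, or you can't remeasure, you have a few options:

- Raise the repetition rate, keeping the period at least five times the longest lifetime.
- Apply the Coates correction to existing raw histograms before unmixing. It needs the number of excitation cycles, and should be checked against your filtered data because dead time adds further distortion.
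- Use several independent detector channels, or a fast detector with short-dead-time electronics, for routinely bright samples.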